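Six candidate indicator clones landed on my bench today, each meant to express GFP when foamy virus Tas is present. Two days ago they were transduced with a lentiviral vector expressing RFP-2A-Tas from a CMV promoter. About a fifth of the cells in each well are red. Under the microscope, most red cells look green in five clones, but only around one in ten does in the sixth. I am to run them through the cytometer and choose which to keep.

I will rank the clones by the percentage of red cells that are green and drop the sixth if flow confirms its weak response. Recording 10,000 live singlets per clone supplies about 2,000 red cells, which puts the standard error at roughly one percentage point or less.

Could low overlap be normal? It can be during foamy virus infection with an independently driven marker, where a genome may glow red without ever starting Tas from its weak internal promoter. In these wells, however, CMV drives a single transcript encoding both proteins. Red cells have been supplied with Tas, and failure to turn green points to the indicator.

The usual selection therefore applies. I will compensate with single-color controls, compare clones at similar RFP brightness, and check untransduced cells from each for background GFP. Then I will freeze those with the highest response and lowest background. My record will note that this vector may deliver more Tas than an infection does, which gives no reason to keep a clone that responds poorly to it.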